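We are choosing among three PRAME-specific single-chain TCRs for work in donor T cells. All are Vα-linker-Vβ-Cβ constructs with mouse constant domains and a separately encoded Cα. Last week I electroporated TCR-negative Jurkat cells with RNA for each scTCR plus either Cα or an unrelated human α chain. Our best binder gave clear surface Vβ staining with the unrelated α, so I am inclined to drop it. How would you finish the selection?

Keep your best binder until you have tested it with full-length β and Cα competing. Your α had no other partner, and nearly any α will rescue an scTCR under those conditions. Giving it a β can lower the signal severalfold, sometimes to background.

Start by making a CDR3α point mutant of each candidate. With Cα, it must still reach the surface but fail to bind multimer. If intact parental α restores binding, its Vα has replaced the construct's own, which is the event that could create new specificities. Your unmutated receptor cannot show this, since borrowing Cα is enough for it to bind.

Next, electroporate the original and mutant versions in replicate: (1) alone, (2) with Cα, (3) with α, (4) with α and β, and (5) with α and Cα, both with and without β. Try the parental α and several unrelated human ones, as they compete unequally. Mouse or murinized α would inflate pairing with your Cβ. Take a nonparental β from a different Vβ family so that it cannot rebuild the original receptor or confuse staining.

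Stain with multimer and for the scTCR's Vβ. Ordinary αβ pairs make CD3 uninformative about mispairing, and supplied Cα does the same to Vβ. Calculate (mix 4 − mix 1)/(mix 2 − mix 1) from Vβ fluorescence. You want a low ratio, little restored mutant binding and strong binding by the original in mix 5. There is no validated threshold, so judge against your replicate scatter.

Even if the Jurkat cells look clean, compare mutant plus parental α against mutant plus Cα in donor cells. Measure responses to titrated peptide and naturally processed PRAME, since saturating peptide exaggerates the effect. If replacement persists, try a disulfide from Vα to the linker's C-terminal end, though Cα borrowing may continue.

This approach rests on limited evidence, and passing does not establish clinical safety.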